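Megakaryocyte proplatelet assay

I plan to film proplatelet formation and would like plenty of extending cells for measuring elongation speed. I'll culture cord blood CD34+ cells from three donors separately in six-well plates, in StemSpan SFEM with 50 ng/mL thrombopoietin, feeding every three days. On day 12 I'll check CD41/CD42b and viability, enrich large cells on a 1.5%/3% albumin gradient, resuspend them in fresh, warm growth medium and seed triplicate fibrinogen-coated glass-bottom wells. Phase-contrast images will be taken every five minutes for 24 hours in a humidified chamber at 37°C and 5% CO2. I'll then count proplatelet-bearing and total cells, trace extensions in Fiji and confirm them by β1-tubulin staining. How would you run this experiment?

The first consideration is whether enough cells will extend. Cord blood megakaryocytes tend to be smaller, less polyploid and less productive than adult cells. However, measuring speed requires a good number of traceable extensions, which even a minority of cells can supply. Day 12 is a reasonable starting point, and the CD41/CD42b and viability checks would expose a poor culture before filming.

The albumin gradient could lose some small mature cells and shear existing proplatelets. Sedimentation is gentle, though, and newly formed extensions are the ones of interest. The final percentage will simply describe the enriched population. Resuspension removes the gradient solution along with any secreted factors, but warm growth medium restores nutrients and thrombopoietin, and conditioned medium is not required for extension. Because the medium is serum-free, there is also no obvious source of thrombin to activate the cells or convert the coating to fibrin.

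Fibrinogen does more than hold cells in view, since it engages integrin αIIbβ3 and causes some to spread. It nevertheless supports proplatelet formation by human megakaryocytes, and attachment keeps shafts near the focal plane. A CD41 antibody could interfere with that binding, but the marker check ordinarily uses a separate aliquot.

During filming, phase-contrast exposures every five minutes deliver little light, while the humidified, gassed chamber limits evaporation and pH drift. At a rough speed of one micrometre per minute, tips would move about five micrometres between frames, which is easy to follow. Staining washes may break fragile extensions, but the measurements will already be captured in the films.

None of these risks appears large enough to justify a change, so the experiment should go ahead as planned. It is likely to provide enough cells for sound elongation measurements on fibrinogen, with the yield from each donor being the least certain part.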